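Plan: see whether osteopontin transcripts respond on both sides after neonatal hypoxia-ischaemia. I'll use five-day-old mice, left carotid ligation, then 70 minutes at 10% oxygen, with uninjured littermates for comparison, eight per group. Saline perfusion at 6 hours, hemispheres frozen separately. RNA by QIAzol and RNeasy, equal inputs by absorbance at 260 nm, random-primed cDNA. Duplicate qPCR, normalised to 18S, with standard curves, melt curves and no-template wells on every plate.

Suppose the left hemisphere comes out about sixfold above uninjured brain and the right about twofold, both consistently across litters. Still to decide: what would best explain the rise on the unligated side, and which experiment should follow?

I first need to ask what the right hemisphere has actually experienced. Comparing sides comes from lesion studies, where the unligated side serves as a reference because it usually escapes visible damage. Transcription is a more sensitive readout, and that hemisphere has spent 70 minutes at 10% oxygen. Osteopontin responds to hypoxia and microglial activation, so a twofold rise needs no infarct.

Could the measurement produce it? Normalising to 18S assumes stable ribosomal RNA per unit of input. With equal total RNA, mostly ribosomal, 18S would have to shift by a whole cycle to fake a doubling, which is unlikely and would show in the raw values. Genomic DNA would escape my no-template wells, but it should not consistently favour hypoxic brains. A no-reverse-transcriptase well would settle that cheaply.

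My uninjured littermates also missed anaesthesia, surgery and separation from the dam, and signals could spread from the damaged side. Either might contribute, and this design cannot separate them from hypoxia. Still, at six hours, direct exposure of the whole brain to low oxygen seems the more economical explanation.

My best reading is therefore a real response to systemic hypoxia on the right, with added ischaemia driving the sixfold rise on the left. Next I would compare sham surgery in air, sham surgery with hypoxia, ligation in air and ligation with hypoxia, alongside untouched littermates, matching temperature and separation and sampling both hemispheres at six hours. I expect hypoxia alone to give about twofold on both sides. If the right side rises only after the combined insult, I would pursue spread from the injury.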